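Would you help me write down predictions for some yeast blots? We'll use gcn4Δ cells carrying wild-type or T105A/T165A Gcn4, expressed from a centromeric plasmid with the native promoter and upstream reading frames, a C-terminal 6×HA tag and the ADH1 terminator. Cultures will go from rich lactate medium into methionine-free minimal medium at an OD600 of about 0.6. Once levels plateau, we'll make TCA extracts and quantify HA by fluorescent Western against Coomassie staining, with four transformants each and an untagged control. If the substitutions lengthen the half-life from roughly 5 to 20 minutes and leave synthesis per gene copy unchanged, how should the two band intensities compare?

At the plateau, Gcn4 abundance equals synthesis divided by removal. Synthesis depends on plasmid dosage, which could diverge if stabilised Gcn4 burdened cells. However, the native upstream reading frames restrain translation during growth in rich medium, and centromeric copy number is low. Cancelling the effect would require roughly fourfold fewer copies in the mutant, which is unlikely.

Once made, the protein is either degraded or diluted by growth. Half-lives of 5 and 20 minutes correspond to decay constants of 0.139 and 0.035 per minute. An illustrative three-hour doubling time adds about 0.004 to each, reducing the ratio only from 4 to about 3.7. Slower growth brings it closer to 4.

During harvest, a delay could preferentially deplete the short-lived wild type, but prompt TCA quenching stops degradation and recovers both nuclear and cytoplasmic protein. Both variants carry the same tag and should transfer and stain alike. Ubiquitinated molecules are generally a small, transient pool, and any phosphorylation-shifted bands can be included in the quantified region.

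The T105A/T165A band should therefore be close to four times as intense as wild type, roughly 3.5 to 4-fold, after subtracting the untagged background and normalising to Coomassie within the linear range.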